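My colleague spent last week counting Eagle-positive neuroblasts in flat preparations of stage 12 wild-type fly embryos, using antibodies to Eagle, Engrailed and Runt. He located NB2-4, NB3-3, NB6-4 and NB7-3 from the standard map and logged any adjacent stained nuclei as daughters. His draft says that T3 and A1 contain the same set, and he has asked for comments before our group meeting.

The conclusion follows from having only four names to assign. At this stage A1 has four Eagle-positive precursors per side, including the NB6-4 glioblast, but T3 has five. Its extra neuroblast, proposed to be NB3-4, sits where the map puts NB3-3. He has probably misnamed that cell and logged the true NB3-3, its lateral neighbour, as a daughter. Eagle, Engrailed and Runt cannot tell the two apart.

The most useful change is to replace Runt with Msh, ideally adding Deadpan to test the supposed daughters. After putting Engrailed-positive NB6-4 and NB7-3 to one side, he should have three cells left in T3. The one without Msh is NB3-3, which Ems staining can confirm. Of the two with Msh, NB3-4 is directly medial to it and NB2-4 is anterolateral. A1 in the same preparation should lack the medial cell.

Support for this revised map is still narrow, so he should tally how often he actually finds all five and show the staining profile behind each name.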